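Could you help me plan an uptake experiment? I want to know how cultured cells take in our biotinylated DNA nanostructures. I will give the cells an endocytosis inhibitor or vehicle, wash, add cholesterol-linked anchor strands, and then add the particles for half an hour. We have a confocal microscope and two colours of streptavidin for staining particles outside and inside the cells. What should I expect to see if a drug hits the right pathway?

Expect both signals to fall below vehicle. A brighter surface seems logical, but inhibitor pretreatment can reduce attachment, even through synthetic anchors. A dim interior could therefore mean that fewer particles ever bound.

First titrate each drug against cell health and surface binding. Keep the buffer and treatment order fixed, and check anchor loading with a fluorescent complementary strand.

Fix the cells, saturate external particles with one streptavidin, permeabilise, and apply the other. Unpermeabilised controls should show almost none of the second colour.

From background-subtracted signals per cell, calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal. If I is well below S, entry is probably impaired. If they are similar, lost attachment could explain everything.

Uptake is not proportional to binding, so also titrate particles on vehicle cells and see whether inhibited cells fall below that internal-versus-surface curve. Confirm any pathway with another anchor chemistry.

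The evidence for binding loss is narrow, so check its size in your cells with a binding assay at 4 °C.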